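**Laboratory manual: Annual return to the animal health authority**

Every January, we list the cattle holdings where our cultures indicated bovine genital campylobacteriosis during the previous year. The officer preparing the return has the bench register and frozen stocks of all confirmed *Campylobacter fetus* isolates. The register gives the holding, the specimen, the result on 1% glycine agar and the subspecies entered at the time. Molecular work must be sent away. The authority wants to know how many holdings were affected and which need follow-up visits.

1. Reopen every "subsp. *fetus*" entry based on growth at 1% glycine. Subsp. *venerealis* can withstand up to 1.1%, so copying the register may omit affected holdings. Mark these entries "subspecies undetermined; *venerealis* not excluded" and revive the stocks.

2. Prepare plates at 0, 1.0, 1.1, 1.2, 1.3 and 1.5% (w/v) glycine. This spacing is unvalidated but brackets the cutoff. Include blood in the final volume, because a 0.1% step is just 1 g/L.

3. Inoculate duplicates with a McFarland 1 suspension and incubate microaerobically for about three days at 36–37°C. Uniform conditions make neighboring concentrations comparable.

4. Include genetically typed *fetus*, classical *venerealis* and biovar intermedius controls. Accept the run only if all grow without glycine and *fetus* alone grows above 1.1%. The cutoff has limited supporting evidence and must be shown to work on our medium.

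5. Record each isolate's highest concentration with clear growth. This is the deciding measurement: **no isolate is restored to *fetus* on bench results unless it grows above 1.1%.**

6. Test selenite reduction and H2S production in cysteine medium to separate the biovars. Disregard growth at 42.5°C, which is inconsistent.

7. Assign presumptive names. Growth above 1.1% with both reactions positive indicates *fetus*. Without such growth, two positives indicate intermedius and two negatives indicate classical *venerealis*. Repeat or refer borderline growth and other patterns, since misclassification remains possible in either direction.

8. Send all presumptive *venerealis*, and anything affecting breeding certification, for genetic confirmation. ISCfe1 indicates *venerealis*, within which *tcyB* is present in intermedius and deleted in classical strains. Genome phylogeny resolves the rare exceptions.

9. Count each holding with either form of *venerealis* once, because both are reportable. List confirmed, presumptive and unresolved holdings separately for follow-up, and state the concentrations tested. Notify newly suspected cases promptly under local rules, without waiting for the return.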